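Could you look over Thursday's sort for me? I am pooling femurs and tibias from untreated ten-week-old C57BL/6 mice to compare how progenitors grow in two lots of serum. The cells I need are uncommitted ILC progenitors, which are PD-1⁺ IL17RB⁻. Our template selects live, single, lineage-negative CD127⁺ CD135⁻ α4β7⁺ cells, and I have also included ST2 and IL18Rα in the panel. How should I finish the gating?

Your template is suitable, including its α4β7⁺ gate. That gate causes trouble when someone wants late ILC2-committed precursors, because α4β7 fades as cells acquire IL17RB and remains low as they lose PD-1. You are collecting PD-1⁺ IL17RB⁻ progenitors, which have yet to make that transition and still express α4β7 strongly.

On Thursday, run fluorescence-minus-one controls to place the boundaries. Follow your existing hierarchy through live singlets, lineage-negative cells, CD127⁺ CD135⁻ cells and α4β7⁺ cells. Next, take the ST2⁻ IL18Rα⁺ fraction, which excludes ILC2s while retaining your progenitors. Finish by displaying PD-1 against IL17RB and collecting the PD-1⁺ IL17RB⁻ quadrant. Keep the double-positive cells out of the tube, since they are early committed precursors.

If you can spare some sorted cells, rerun them to check purity. Then divide the same sorted pool between the two serum lots, using equal cell numbers and otherwise identical conditions. Both lots will then be tested on the uncommitted population you intended to study.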